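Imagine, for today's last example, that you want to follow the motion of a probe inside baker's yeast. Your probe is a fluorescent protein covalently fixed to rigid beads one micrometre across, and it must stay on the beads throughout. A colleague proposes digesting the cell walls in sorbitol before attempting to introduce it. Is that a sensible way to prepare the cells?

Making spheroplasts is the customary move, and its drawback is that you spend time producing fragile cells, sometimes needlessly. With soluble β-galactosidase, for instance, the peptide reagent Xfect delivers into intact baker's yeast, and total activity, inside plus surface, resembles that of spheroplasts.

Now look at our cargo. A micrometre bead is a sizeable fraction of the cell's width and cannot pass through an intact wall. You will still have the membrane to cross, but the wall has to go first. Follow your colleague's advice: digest it, and keep the spheroplasts osmotically supported.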